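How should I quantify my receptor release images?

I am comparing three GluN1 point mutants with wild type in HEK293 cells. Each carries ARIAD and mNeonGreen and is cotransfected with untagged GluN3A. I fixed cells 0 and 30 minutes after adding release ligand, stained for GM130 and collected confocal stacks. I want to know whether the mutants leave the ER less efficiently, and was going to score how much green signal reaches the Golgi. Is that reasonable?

Best answer: Yes. Golgi scoring misleads when cargo reaches the surface without building up there, as GluN1/GluN2A can. Your partner subunit is GluN3A, and those receptors do collect in the Golgi by 30 minutes.

For each cell, subtract background and divide mean green intensity inside the GM130 mask by the mean in the rest of the cell. Compare each mutant's increase from 0 to 30 minutes with the wild-type increase. Results vary between labs, so confirm that wild type rises in your stacks, then read a smaller rise as reduced Golgi arrival.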